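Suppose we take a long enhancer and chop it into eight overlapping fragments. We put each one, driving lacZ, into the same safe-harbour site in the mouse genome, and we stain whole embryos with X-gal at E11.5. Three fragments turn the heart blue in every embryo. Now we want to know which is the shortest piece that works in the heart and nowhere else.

To say "nowhere else", you need a microtome. Targeted insertion makes patterns reproducible, but a stained liver can go unnoticed in every replicate. Why? Probably because it is already reddish and the heart sits right on top of it. So slice through both organs, even in your most beautiful embryos, taking first the three cardiac fragments and any with open chromatin in fetal liver. Skip xylene when you embed, or you may dissolve the very blue you are hunting. View the sections without counterstain, and get two independent embryos to agree.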